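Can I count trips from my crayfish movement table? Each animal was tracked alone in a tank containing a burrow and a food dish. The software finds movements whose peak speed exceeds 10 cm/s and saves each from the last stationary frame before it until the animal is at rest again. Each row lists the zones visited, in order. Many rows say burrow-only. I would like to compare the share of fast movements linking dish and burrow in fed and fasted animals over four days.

A hasty answer would wrongly dismiss your burrow-only rows as clipped pieces of longer trips. That worry applies when a bout begins and ends at the crossings of a high speed threshold. The slower departure and arrival are then lost, and you need to relabel with about a second of track added on each side.

Your rows run from rest to rest, however. The 10 cm/s criterion only selects which movements are saved, so each already contains its origin and destination. Padding would add resting time or part of a separate movement.

Use the table as it is. Label each row burrow, dish, both or neither, and fit a multilevel multinomial model with feeding condition, day and their interaction, plus an intercept and day slope for each crayfish. Compare the predicted probabilities of "both" between conditions. If you also want to separate returns from outings, use the recorded zone order. A burrow-only row means that the complete movement touched the burrow and never reached the dish.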